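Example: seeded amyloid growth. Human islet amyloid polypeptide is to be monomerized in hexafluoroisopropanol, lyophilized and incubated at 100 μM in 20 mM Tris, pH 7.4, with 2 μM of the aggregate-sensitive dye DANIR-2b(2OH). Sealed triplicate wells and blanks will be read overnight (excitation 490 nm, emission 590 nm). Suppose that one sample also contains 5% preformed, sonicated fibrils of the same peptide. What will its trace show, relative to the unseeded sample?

The seeded trace should rise sooner, with little or no lag. Sonicated fibrils provide many ends on which monomers can add immediately, whereas the unseeded peptide must first form nuclei and should give a sigmoidal curve. The seeds will also bind dye, so the starting fluorescence may be slightly higher.

A dye that binds aggregates could, in principle, alter the growth it reports. To overturn this comparison, however, it would have to block the seeds almost completely, or accelerate nucleation so much that seeds offered no advantage. Here there is only one dye molecule per 50 peptides, too little to sequester much monomer, and the same concentration is present in both samples. A modest effect on the rates is possible, but is very unlikely to cancel the head start supplied by 5% seed.

The expected result therefore holds. After blank subtraction, the seeded sample will show a shortened or absent lag and an earlier half-maximal signal, and both samples should reach broadly similar plateaus because they contain nearly the same amount of peptide.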